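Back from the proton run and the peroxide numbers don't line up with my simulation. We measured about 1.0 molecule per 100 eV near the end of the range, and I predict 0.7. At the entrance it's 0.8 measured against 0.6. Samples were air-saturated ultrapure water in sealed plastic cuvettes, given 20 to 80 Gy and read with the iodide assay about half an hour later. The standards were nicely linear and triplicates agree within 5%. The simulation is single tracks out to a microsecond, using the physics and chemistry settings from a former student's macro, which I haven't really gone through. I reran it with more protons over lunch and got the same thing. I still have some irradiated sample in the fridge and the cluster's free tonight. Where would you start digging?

I'd start with the chemistry after your simulation stops. You predict the microsecond yield, probably without oxygen, but measure the final yield in aerated water. Oxygen converts hydrated electrons and H atoms to superoxide and its acid form, which later make more peroxide, while OH offsets much of that gain. A net extra 0.2 to 0.3 is quite reasonable.

For a quick check, take your microsecond yields, add hydrated electrons and H, subtract OH, and halve the result. That roughly estimates the extra peroxide. Tonight, feed those yields into a homogeneous kinetics model with about 0.25 mM oxygen, pH 5.6 and your actual dose rate, and run it to 30 minutes. More protons won't help.

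If a gap remains, read the macro, particularly the reaction list, electron thermalization model and proton energies at the sample. A fast electron benchmark should give about 0.7 for peroxide and 2.6 for hydrated electrons at a microsecond. After that, check the dose averaged over the liquid, especially near the end of the range, and your peroxide stock concentration, since a weakened stock gives linear standards but inflated results.

The fridge sample is only a rough check after storage, but read it against unirradiated water kept in the same plastic. Next beam time, add argon-purged samples in glass to test the oxygen contribution.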